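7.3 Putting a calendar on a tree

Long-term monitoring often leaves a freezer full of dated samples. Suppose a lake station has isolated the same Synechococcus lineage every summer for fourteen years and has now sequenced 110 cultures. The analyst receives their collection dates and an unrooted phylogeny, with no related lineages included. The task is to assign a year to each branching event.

When the root is unknown, make it part of the dating fit. Express branch lengths as substitution counts and call `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` in BactDating, or enable root search in treedater or LSD.

Choosing the root by root-to-tip regression, as TreeTime and ape's rtt do, treats relatives as independent observations. The root can land wrongly, distorting branch durations. Under a correct strict clock, expect one or two such analyses in five to fail model checks, whereas joint fits seldom do. These proportions may vary with sampling and software, so examine each fit using DiagnoDating.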